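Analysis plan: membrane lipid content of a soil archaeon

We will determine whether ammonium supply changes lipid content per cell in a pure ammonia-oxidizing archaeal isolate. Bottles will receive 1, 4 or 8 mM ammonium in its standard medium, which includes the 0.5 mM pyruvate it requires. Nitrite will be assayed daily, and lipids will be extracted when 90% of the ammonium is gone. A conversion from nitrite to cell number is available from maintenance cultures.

Nitrite readings arise from ammonia oxidation, which can carry on after cells stop dividing. In pyruvate-dependent archaea, this can happen when peroxide from their own metabolism has consumed the pyruvate. With a fixed 0.5 mM supplement, our richer bottles could be credited with cells that never formed, creating a false decline in lipid per cell.

We will therefore amend the medium so that pyruvate is at least half the molar ammonium. The three treatments require minimums of 0.5, 2 and 4 mM. All will receive 4 mM, leaving ammonium as the only variable, and all will be screened for bacteria.

Cells will be counted early, midway and at extraction. For each interval, we will divide the change in cells by the change in nitrite. A value falling toward zero will prompt a pyruvate addition and a recount. Lipid amounts will be divided by cell numbers measured at extraction.

The ratio is borrowed from sparse work on *Nitrososphaera viennensis*, so these counts will also establish whether it suits our isolate.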